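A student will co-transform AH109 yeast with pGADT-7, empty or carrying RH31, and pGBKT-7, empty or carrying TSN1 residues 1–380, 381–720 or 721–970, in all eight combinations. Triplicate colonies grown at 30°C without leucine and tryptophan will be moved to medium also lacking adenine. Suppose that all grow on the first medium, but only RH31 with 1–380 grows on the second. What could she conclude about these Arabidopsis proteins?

Growth without adenine reports transcription of the GAL4-controlled ADE2 gene in AH109, so I would start by asking what else could switch it on. The obvious candidate is the TSN1 1–380 fusion, since a bait sits on the promoter and can sometimes activate transcription alone. If that were happening, it would also grow with empty pGADT-7. Likewise, if the RH31 fusion activated the promoter itself or bound the GAL4 DNA-binding domain, it would grow with empty pGBKT-7. Both controls are among her eight combinations, and both are negative. Their growth on the first medium shows that they are viable and carry both plasmids, and adenine selection is stringent, so autoactivation does not explain her result.

The reporter also responds to proximity, which need not mean direct contact. Both proteins are associated with RNA, so a yeast RNA or protein could conceivably bridge them. That would require a bridge stable enough to drive a stringent reporter with just this fragment. I think binding between the two is more likely, although a claim of direct contact would need purified proteins.

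Finally, a real interaction could be hidden if either of the other fragments is poorly expressed, misfolded or excluded from the nucleus, or if a binding surface spans a fragment boundary. This limits what she can say about those regions, but takes nothing away from the positive result.

She can conclude that RH31 interacts with TSN1 in the yeast two-hybrid assay, and that the N-terminal residues 1–380 are sufficient for the interaction. She should report that no interaction was detected with 381–720 or 721–970, without claiming that those regions cannot contribute. Co-immunoprecipitation from plant tissue would be the natural next step to establish whether the proteins also associate in Arabidopsis.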